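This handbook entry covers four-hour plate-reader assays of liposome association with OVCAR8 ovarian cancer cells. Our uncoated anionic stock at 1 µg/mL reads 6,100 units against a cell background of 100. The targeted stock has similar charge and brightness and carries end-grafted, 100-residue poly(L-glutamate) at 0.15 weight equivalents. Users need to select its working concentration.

1. Reserve tenfold lipid plus pilot material, because dense poly(L-glutamate) grafts can block about 90% of association. Expect roughly 100 + 0.1 × 6,000 = 700 units at the unchanged dose.
2. Test 1, 3, 10 and 20 µg/mL against uncoated stock at 1 µg/mL, because evidence covers only one line. Interpolate a matching, well-tolerated dose.
3. If signal stalls, adsorb the polymer over poly(L-arginine), which raises association roughly tenfold above uncoated stock.
4. Check other coatings separately, since grafted hyaluronan can boost uptake in CD44-rich cells.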